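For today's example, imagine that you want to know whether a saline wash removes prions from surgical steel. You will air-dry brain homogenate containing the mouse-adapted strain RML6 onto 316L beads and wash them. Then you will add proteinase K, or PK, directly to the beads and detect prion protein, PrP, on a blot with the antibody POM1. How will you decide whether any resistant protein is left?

Most of you would look for bands running six to eight kilodaltons below the undigested ones. That works in free homogenate, where PK trims resistant PrP to a core. On these beads, though, the protein survives as weaker bands at its original positions. You would blame your enzyme and throw out the blot, yet beads coated like this transmit disease to mice.

Why does it stay put? Perhaps the steel hides the cleavage sites, or perhaps drying makes deposits that PK barely enters. Neither idea has been tested.

What you can rely on is that normal PrP on uninfected beads disappears. So begin by coating a second set with healthy brain. Dry it, wash it and treat it exactly as you do the infected set, including any cleaner you later try. Keep some of both homogenates as liquids.

Next, under your usual prion containment, divide all four materials into portions with and without PK. Digest the beads in 20 microlitres of phosphate-buffered saline containing 25 micrograms of PK per millilitre, for 30 minutes at 37°C and 1,100 rpm. Digest the liquids in suspension, and blot everything.

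Now read your controls first. The uninfected beads should show a strong signal without PK and none with it. The infected liquid should shift. If those beads keep their bands, or that liquid doesn't shift, your digestion really is incomplete, so adjust it and repeat.

Only then turn to the infected beads. If they are blank even before the test wash, check your coating and recovery. If they are blank after it, you cannot say infectivity is gone, because we don't know the blot's detection limit.

Judging by persistence has had no formal head-to-head test against judging by size, but it does separate infected beads from uninfected ones. So when both controls behave and bands survive, call that steel contaminated, wherever the bands run.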